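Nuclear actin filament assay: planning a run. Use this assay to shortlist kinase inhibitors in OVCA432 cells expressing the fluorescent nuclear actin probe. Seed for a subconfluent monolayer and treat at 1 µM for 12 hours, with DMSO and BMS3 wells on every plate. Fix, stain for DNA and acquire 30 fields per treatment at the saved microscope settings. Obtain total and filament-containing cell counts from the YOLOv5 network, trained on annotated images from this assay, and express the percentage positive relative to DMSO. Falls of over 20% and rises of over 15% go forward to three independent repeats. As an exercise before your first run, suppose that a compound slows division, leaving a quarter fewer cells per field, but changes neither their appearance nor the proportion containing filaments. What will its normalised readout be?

Let's put some illustrative numbers on the board. Suppose our 30 DMSO fields contain 1,000 cells, of which 200 have filaments, giving 20%. With the compound we have 750 cells, and because the proportion is unchanged, 150 have filaments. We again get 20%, since the numerator and denominator have both shrunk by a quarter.

Now we ask what the counting relies on. A network like YOLOv5 works best on images resembling its training set, so unfamiliar cells, shapes or brightness can change its error rates. Ours was trained on this assay, we are using the saved settings, and the compound leaves appearance unchanged. Those conditions give us good reason to expect the same performance in both wells.

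Could density alone bias it? Crowded nuclei can be merged or missed, so thinning a packed culture might change the counts unevenly. But we start with a subconfluent monolayer, and even where these epithelial cells form islands, their nuclei should mostly remain separate. To create a hit, a modest thinning would have to push our measured 20% below 16% or above 23%. That would take a substantial selective error, and we have no reason to expect one. Having fewer cells does widen the counting error, by roughly 15% for the treated sample, but it does not shift the expected value.

We might also wonder whether slower division changes filament frequency through the cell cycle. For a real compound it could, but this exercise explicitly holds that proportion constant.

So we divide 20% by 20% and get an expected normalised readout of 100% of DMSO, equivalent to a ratio of 1.0 or no change. The compound meets neither threshold and would not go forward, barring a chance fluctuation. We can record the 25% lower cell count separately as an effect on growth.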